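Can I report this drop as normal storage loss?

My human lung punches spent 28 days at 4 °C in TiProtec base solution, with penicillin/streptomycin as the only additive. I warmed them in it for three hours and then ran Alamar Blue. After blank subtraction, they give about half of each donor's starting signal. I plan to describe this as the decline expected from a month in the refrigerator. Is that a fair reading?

Metabolic activity in long-stored lung slices depends on the solution's additives as well as on time. After three to four weeks and rewarming in the same liquid, the iron chelators deferoxamine and LK 614 can depress it severalfold, a difference that live/dead staining misses.

You added only antibiotics, so that explanation does not apply. You also measured function after rewarming against each donor's own baseline, which is the right comparison. Losing about half by four weeks is what to expect in base solution. Report it as storage loss, stating your recipe and warming conditions.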